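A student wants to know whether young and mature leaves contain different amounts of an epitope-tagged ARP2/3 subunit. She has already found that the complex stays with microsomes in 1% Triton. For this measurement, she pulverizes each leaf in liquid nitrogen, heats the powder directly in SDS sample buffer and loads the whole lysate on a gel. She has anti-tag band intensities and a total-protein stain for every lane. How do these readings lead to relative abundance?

An antibody signal reflects the amount of protein originally present multiplied by the fraction that survives preparation. Write the background-corrected band intensity as S = k × r × c × L, where k is detection efficiency, r is retention, c is subunit per unit of total protein, and L is protein loaded.

In fixed-cell staining, r can be small. Detergent can carry ARP2/3 out of aldehyde-fixed leaves into discarded washes, even though it resists Triton in microsomes. That is why microscopists crosslink it with MBS both before and during fixation.

Here the detergent extract is itself loaded on the gel. Whatever SDS releases stays in the sample, so r is close to one at both ages. MBS is unnecessary and would shift the subunit into crosslinked bands.

On a single, evenly transferred blot, k is shared, and the total-protein reading T is proportional to L. It follows that c(young)/c(mature) = [S/T](young) ÷ [S/T](mature).

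She should therefore normalize in the ordinary way, confirm linearity with a dilution series, and repeat with independent plants.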